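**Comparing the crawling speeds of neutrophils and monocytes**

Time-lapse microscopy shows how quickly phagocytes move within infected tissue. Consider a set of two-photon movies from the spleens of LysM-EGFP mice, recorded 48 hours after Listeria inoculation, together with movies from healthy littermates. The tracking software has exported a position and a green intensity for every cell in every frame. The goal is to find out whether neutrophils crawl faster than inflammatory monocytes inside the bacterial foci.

Most people would first split the tracks at the intensity that separates bright neutrophils from intermediate monocytes in healthy mice. In established splenic Listeria infection, however, expect their brightness to overlap almost entirely. Both groups of tracks would be mixtures, and a real speed difference could disappear.

Evidence for this convergence is limited, so check it before comparing speeds. Run healthy and infected spleens through a flow cytometer at identical settings, matching the movies' dose and timing. Among CD11b-positive cells, define neutrophils as Ly6G-positive, Ly6C-intermediate and monocytes as Ly6G-negative, Ly6C-high.

For each mouse, divide the neutrophil median EGFP by the monocyte median. Then scale identically binned histograms to sum to one and add the smaller value in each bin. Half this overlap is the lowest achievable error for equally common populations.

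If healthy spleens separate but infected ones show a ratio near one and substantial overlap, report a single speed distribution for myelomonocytic cells. Separate speeds require new movies with another label, or a depletion shown by surface staining to be selective.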